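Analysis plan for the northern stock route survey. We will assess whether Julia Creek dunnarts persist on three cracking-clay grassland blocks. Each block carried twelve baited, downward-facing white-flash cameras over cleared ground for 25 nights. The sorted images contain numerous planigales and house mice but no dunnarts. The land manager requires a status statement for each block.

Bycatch will not count as evidence of absence, because these cameras can record other mammals freely while detecting this dunnart about a tenth as often as box traps. We will estimate p, independent dunnart detections per working trap-night, on occupied grids. Since results elsewhere are mixed, we will check both methods there. Each block's statement will give P = 1 − (1 − p)^300, the chance that its cameras would detect a resident population. Where P is low, we will declare the survey inconclusive, infer neither absence nor scarcity, and recommend the better method.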